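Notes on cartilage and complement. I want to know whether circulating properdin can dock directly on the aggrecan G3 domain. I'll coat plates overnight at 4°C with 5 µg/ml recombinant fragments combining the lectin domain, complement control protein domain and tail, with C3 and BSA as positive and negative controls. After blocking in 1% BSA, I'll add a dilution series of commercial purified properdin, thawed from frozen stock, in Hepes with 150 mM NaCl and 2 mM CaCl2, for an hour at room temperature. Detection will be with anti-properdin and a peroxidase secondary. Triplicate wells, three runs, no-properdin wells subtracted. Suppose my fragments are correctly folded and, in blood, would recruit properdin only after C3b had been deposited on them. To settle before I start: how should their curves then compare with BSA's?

The fragment curves could well rise above BSA's, in a convincing dose-dependent way, even though native properdin would not dock on them in blood. I cannot count on flat curves with this reagent.

There is no C3b on the fragment wells, so native properdin should leave them near the BSA baseline. But is my thawed stock native? Circulating properdin consists mostly of dimers, trimers and tetramers. Purification, storage and especially freezing and thawing generate larger aggregates. Properdin is strongly positively charged, and these aggregates carry many binding sites, so contacts too weak to hold the normal forms can retain them through washing. Even a small aggregated fraction could dominate the signal, and my protocol has no step to remove it. The buffer also lacks the serum proteins that compete for such contacts.

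The controls would not reveal this. BSA is a poorly adhesive surface and may stay low while the fragments retain aggregates. The C3 wells can bind both native and aggregated properdin. Subtracting no-properdin wells removes only detection background, and three runs from the same stock would reproduce the artefact. I cannot predict its size, but it pushes towards exactly the direct binding I am looking for.

Before starting, I will separate the properdin by size exclusion and use the dimer, trimer and tetramer fractions promptly without refreezing, running the aggregate fraction and unfractionated stock alongside. I will also compare properdin recruitment from normal serum, C3-depleted serum and depleted serum with C3 restored, in a buffer containing magnesium so that the alternative pathway can operate.

If recruitment truly needs C3b, the native fractions should track BSA, and serum should give a signal only when C3 is present. Binding confined to the thawed stock or the aggregates would say nothing about direct docking in circulation.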